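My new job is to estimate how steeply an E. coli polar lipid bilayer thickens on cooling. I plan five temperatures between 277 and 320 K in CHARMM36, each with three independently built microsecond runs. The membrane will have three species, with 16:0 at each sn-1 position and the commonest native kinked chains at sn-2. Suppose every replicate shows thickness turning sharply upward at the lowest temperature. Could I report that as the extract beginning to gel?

A fluke of the starting configuration is the first objection I'd hear, and agreement among independent builds would answer it.

But all those builds inherit one abridged ingredient list. The temperature at which a mixture solidifies depends on its minor components as well as its major ones, because misfits get in the way of regular packing. Leaving them out can make order appear at a warmer temperature, quite reproducibly.

My list omits short 16:1 and other scarce chains that probably act as those misfits. It also fixes saturation at one half, when the extract is nearer 37%. I could therefore overstate the slope and report gelling where the extract remains fluid. The upturn would tell me only about my three lipids.

Since cutting down to dominant native chains can add order in the cold, I should rebuild before running. I'll count all measured chains as saturated, unsaturated or cyclopropanated and preserve those shares, accepting a PG with no saturated chain. I'll also use oleoyl in place of native 18:1 Δ11, because shifting the kink to Δ9 can restore some disorder. My starting point is 72% POPE, 23% PG with two cy17:0 cis-9,10 chains, and 5% cardiolipin with one cy17:0, two 16:0 and one oleoyl.

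Other labs haven't consistently seen this, so I need a full-composition series as well, replicated at 277 K. I'll compare thickness, area and trans fraction, taking under 62% trans there as a rough sign of fluidity and about 65% as suggesting partial gel.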